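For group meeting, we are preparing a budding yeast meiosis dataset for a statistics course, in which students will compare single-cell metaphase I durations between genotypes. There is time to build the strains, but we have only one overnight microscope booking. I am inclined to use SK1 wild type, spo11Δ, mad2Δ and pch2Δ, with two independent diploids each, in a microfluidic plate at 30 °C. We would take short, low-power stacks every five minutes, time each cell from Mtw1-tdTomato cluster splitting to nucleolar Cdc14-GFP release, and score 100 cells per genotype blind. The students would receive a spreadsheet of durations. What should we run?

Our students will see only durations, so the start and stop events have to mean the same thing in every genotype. Has our stop signal been shown to keep its place in the sequence when these genes are deleted? Textbook logic would put Cdc14 release at anaphase throughout, and the exception had to be found at the microscope. Meiotic cells lacking Mad2 often release Cdc14 before their kinetochores have split into two clusters, for reasons that remain unclear. Plotting release time minus splitting time for each cell would show this as negative values. Students would see an exaggerated shortening of metaphase, and removing the impossible numbers would selectively remove affected mutants. Cells lacking Mad1 behave similarly, so that swap would not help.

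Since the strains are still unbuilt, we can watch cohesin removal itself, which stays tied to anaphase I in mad2Δ. We will pair Rec8-GFP with Mtw1-tdTomato in all four genotypes, keep the imaging and blind scoring, and stop each clock at the first sudden, lasting loss of bulk Rec8. Before the booking, we will check that the tagged diploids sporulate normally.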